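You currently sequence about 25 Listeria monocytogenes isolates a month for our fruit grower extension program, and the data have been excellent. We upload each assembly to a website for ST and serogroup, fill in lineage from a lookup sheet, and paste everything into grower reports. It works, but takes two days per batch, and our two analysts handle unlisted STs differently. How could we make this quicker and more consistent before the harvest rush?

The simplest fix is for us to add automated typing to your sequencing runs, so each batch arrives with one table of ST, clonal complex, serogroup, lineage and QC flags. We would use mlst and LisSero, taking lineage from a dated copy of the Pasteur profiles. A Word mail merge or Quarto template can then fill your grower reports, which should leave an hour or two of review.

For unlisted STs, both analysts should follow the same rules:

- If the ST is known but missing from your sheet, use the current Pasteur assignment.
- If it has a new, complete allele or a new combination, report "novel ST," assign lineage from a Mash tree with reference genomes from all four lineages, and submit it to Pasteur. Don't fill in lineage from serogroup. IIb usually means lineage I, but lineage III can be common in fruit packinghouses, and some strains carry the IIb marker, ORF2819.
- If a locus is missing, partial or mixed, report "unresolved" while we check the reads, and never substitute the nearest ST.
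- If serogroup and lineage conflict and the assembly passes QC, take lineage from the tree and record the serogroup separately, without inferring a serotype.

To get started, send us your lookup sheet, report template and two or three past batches, including the isolates your analysts disagreed on and any novel STs assigned a lineage by serogroup alone. Allow about a week for setup and comparison, then run one live batch both ways before harvest.

If you'd rather keep typing in house, a saved Galaxy workflow can process whole batches without the command line. Either way, freeze software versions for the season and print the database date on each report.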